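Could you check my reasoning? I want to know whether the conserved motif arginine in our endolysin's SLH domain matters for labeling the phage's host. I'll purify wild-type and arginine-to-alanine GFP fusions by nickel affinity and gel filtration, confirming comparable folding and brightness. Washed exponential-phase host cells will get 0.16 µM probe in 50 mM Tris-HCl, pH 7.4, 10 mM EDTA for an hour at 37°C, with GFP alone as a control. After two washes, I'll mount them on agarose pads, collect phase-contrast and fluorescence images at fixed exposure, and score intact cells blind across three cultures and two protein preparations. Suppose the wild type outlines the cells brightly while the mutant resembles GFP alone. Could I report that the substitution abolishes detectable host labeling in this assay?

An hour in warm Tris and EDTA is an eventful time for a cell that was just growing exponentially. It loses its nutrients and surface-bound divalent cations, while its autolysins may keep working. A Gram-positive host could shed surface proteins or begin to lyse, and a host with an outer membrane could become permeable. I therefore wonder whether the probe meets a wall more accessible than it would find in a growing culture.

That would matter for a claim about binding to untouched, living cells. Your claim, though, concerns labeling under these conditions, and both probes encounter the same treated surface. If the buffer destroyed the ligand, the wild type would also fail, contrary to the supposed result. Scoring intact cells with phase contrast available also limits the risk of mistaking sticky debris for labeling.

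Next I follow the protein. SLH domains generally recognize wall-associated polymers, often through contacts between basic residues and pyruvylated sugars, so an arginine substitution could plausibly weaken binding. Misfolding, aggregation or dim GFP could mimic that effect, but gel filtration and your folding and brightness checks make those explanations unlikely. The mutant might be somewhat less stable during the warm incubation, yet that would still be a consequence of the substitution, and you aren't claiming that the arginine directly contacts the ligand.

During the washes and the wait on agarose, bound probe can dissociate with little chance of replacement. A mutant with residual affinity could therefore look blank, especially after incubation at only 0.16 µM. This prevents a claim that all binding is lost, but the word "detectable" already allows for it. GFP alone defines the background, and fixed exposure keeps the comparison fair.

I would go ahead as planned and, given that result, report that the substitution abolishes detectable host labeling in this assay. I am quite confident that the risk of misleading readers is low, because neither buffer effects nor weak residual binding would contradict that statement.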